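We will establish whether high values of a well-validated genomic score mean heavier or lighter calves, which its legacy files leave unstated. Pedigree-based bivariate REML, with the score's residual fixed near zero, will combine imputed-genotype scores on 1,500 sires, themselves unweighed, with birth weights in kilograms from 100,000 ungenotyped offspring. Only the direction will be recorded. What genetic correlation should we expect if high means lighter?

Review: The score's unknown units might trouble readers, but a correlation doesn't depend on them. I paused longer over the fixed residual, since a mistaken constraint displaces the estimates around it. Forbid slip when modelling a flowing polymer film, for instance, and its viscosity comes out too low.

Imputation and pedigree noise may well enter the genetic variance here and should then weaken the correlation. But enlarging its denominator cannot change its sign. An omitted residual covariance could shift the numerator, but that needs animals with both observations, and you have none.

Expect a negative correlation, possibly smaller in magnitude than the score's true accuracy. As direction is all you will use, run the analysis as proposed and label the score by the sign.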